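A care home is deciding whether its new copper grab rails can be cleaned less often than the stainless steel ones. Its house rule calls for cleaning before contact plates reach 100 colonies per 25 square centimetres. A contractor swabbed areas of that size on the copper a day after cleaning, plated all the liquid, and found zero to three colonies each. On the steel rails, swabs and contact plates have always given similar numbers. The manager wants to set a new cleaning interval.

A hasty reading would put the rails far below the limit and lengthen the interval, although they may already exceed it.

**Question 1. Why can't these counts be compared with the house rule?**

The rule is written for contact plates, and agreement on steel does not carry over to copper. There, contact plating can give 100–1,000 times more colonies than swabbing. The likely reason is that copper-injured cells recover on gel but die during rubbing and vortexing. Two swab colonies could therefore correspond to 200–2,000 contact colonies. That range comes from limited laboratory evidence, and rails carrying spores, copper-tolerant organisms or fresh deposits may show a much smaller gap.

**Question 2. What should be measured?**

Sample separate, equal areas of copper and comparably used steel by both methods, at several times after cleaning. Use fresh areas each time, and match medium and incubation. Plate all the swab liquid. For each metal and time, calculate:

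G = mean log10(contact count) − mean log10(swab count)

G(steel) reflects ordinary collection differences, and a large value calls for a check of technique. G(copper) − G(steel) estimates the effect specific to copper. For blank swabs, use the detection limit and report the gap as a lower bound. Splitting one swab's liquid between the media used will show whether the medium contributes.

**Question 3. How should the interval be chosen?**

Plot the copper contact counts alone against time since cleaning, and choose an interval over which they stay reliably below 100. Never average in the swab counts. Old swab results can be roughly converted by multiplying by 10^G(copper) only if G was measured on this product under similar conditions, and a blank cannot be converted into a zero. Keep the present schedule until those data exist. Meeting the rule does not establish what reaches residents' hands, because nobody knows which method reflects that better.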